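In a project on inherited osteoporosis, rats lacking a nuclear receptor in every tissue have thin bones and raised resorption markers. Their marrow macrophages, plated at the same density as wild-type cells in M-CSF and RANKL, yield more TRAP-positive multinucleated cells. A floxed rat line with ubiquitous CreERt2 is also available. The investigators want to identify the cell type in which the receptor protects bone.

Remove the receptor after the cells have left a normal rat. The need for this follows from how an osteoclast count arises.

Roughly, the count equals cells plated, times the fraction able to respond, times the osteoclast yield per responsive cell. Matching density fixes only the first factor. Life in a knockout rat can shift the second by changing marrow composition, and the third through priming by cytokines or hormones. Either could generate the whole excess even if the receptor does nothing inside precursors. Every additional knockout rat brings the same history. The current counts thus show greater osteoclast-forming capacity, and should not be cited as evidence of cell autonomy.

Two halves of one preparation start with identical composition and priming, which leads to this procedure.

1. Isolate macrophages from floxed CreERt2 rats and Cre-negative littermates, none previously given tamoxifen.
2. Give half of each preparation vehicle and half 300 nM 4-hydroxytamoxifen for 72 hours. This starting dose comes from mouse cells, so adjust it for recombination and survival.
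3. Establish by immunoblot or genomic qPCR that the target is lost.
4. Differentiate at submaximal and saturating RANKL, keeping some wells in M-CSF only. Score osteoclast number, secreted TRAP and hydroxyapatite resorption.
5. Compute (treated − vehicle) for Cre-positive rats minus (treated − vehicle) for Cre-negative rats. The inner subtractions remove donor history, and the outer one removes drug effects.

If the estimate excludes zero and resembles the knockout excess, an intrinsic role is supported. If its confidence interval sits near zero and excludes that excess, look to other cells, using lineage-restricted deletion where lines exist. Late deletion can miss a function in early progenitors or one requiring signals found only in bone. Evidence for carry-over is limited to one kinase family in mice, so this comparison is how to check it in rats.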